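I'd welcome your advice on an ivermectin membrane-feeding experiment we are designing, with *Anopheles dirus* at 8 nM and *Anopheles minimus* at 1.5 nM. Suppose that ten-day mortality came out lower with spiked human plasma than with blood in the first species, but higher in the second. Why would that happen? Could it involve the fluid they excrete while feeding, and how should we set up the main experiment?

You should expect exactly that pattern. At those concentrations, plasma makes ivermectin less lethal to *An. dirus* and more lethal to *An. minimus*, with little change in feeding or in survival without drug.

The cause is unresolved. The species might void different amounts of plasma-bound drug as they feed, but that is only a hypothesis, and on whole blood the drug's concentration falls by a similar amount in both. I wouldn't present it as the explanation or base a correction on it.

Fortunately, you can remove the bias without explaining it. Prepare 800 and 150 nM working solutions from your DMSO stock in human AB-positive plasma, using amber glass, and combine one part of each with 99 parts fresh whole blood. Avoid blood that has been frozen, which both species mostly reject. Withdraw any multivitamin syrup 48 hours after emergence and give 10% sucrose thereafter, since prolonged syrup raises the *An. dirus* LC50.

No single plasma correction can serve both species, so run the whole experiment on fresh blood, with drug-free controls.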